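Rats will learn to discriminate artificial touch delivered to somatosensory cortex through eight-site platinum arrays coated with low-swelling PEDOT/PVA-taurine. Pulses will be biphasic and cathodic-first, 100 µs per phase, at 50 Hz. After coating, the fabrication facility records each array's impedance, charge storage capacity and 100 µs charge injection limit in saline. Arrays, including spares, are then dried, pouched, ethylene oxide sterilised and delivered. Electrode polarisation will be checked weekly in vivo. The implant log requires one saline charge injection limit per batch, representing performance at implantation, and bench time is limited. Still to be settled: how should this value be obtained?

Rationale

The logged value must describe the electrodes as they enter cortex. The facility's figure costs no bench time and already uses saline and the intended 100 µs phase, so electrolyte and pulse width give no reason to repeat it. Its suitability depends on whether the coating remains in the same state after drying, ethylene oxide exposure and storage.

Mechanical damage is one possible change. Hydrogels can crack or lift from platinum as they shrink and reswell, but a low-swelling formulation limits that strain, making gross delamination unlikely. Low swelling does not, however, guarantee unchanged electrochemistry. Drying and warm, humid processing can tighten a PVA network, ethylene oxide can react with groups in the gel, and PEDOT can shift in oxidation state. A 100 µs pulse uses only the material that ions reach quickly, so modest changes in hydration or conductivity could alter the injection limit of a coating that looks intact. The coating may well recover fully, but every facility measurement precedes these steps and cannot show that.

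Weekly polarisation checks might seem to close the gap. They help keep stimulation safe, but include the effects of adsorbed protein, restricted ion movement and tissue response, so no saline value can be recovered from them. Testing the implants themselves would capture the right state at the cost of their sterility. The spares have undergone the same processing and can be opened freely, and eight sites need only a short session.

The batch value will therefore come from one sterilised spare, opened near the implantation date and soaked in saline for the same time the implants are wetted before insertion. Cathodic-first biphasic pulses of 100 µs per phase will be increased until electrode polarisation, excluding the access voltage, reaches the facility's potential limit, and the median across the eight sites will be logged. A processing shift is a plausible risk of unknown size, and this measurement is very likely to be representative whether or not one has occurred.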